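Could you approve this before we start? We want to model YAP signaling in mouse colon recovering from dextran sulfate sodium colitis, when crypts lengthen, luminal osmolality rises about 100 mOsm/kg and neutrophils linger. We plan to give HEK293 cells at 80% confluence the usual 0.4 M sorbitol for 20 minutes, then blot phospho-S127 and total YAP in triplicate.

Your stimulus is about four times the one it represents. That assumes a harder push simply enlarges the response, but strong stresses can recruit extra pathways that overturn it.

The colon's rise corresponds to only 0.1 M sorbitol. That dose can lower YAP's inhibitory phosphorylation, through the kinase OXSR1, and induce its targets, whereas 0.2 M or more raises phosphorylation. You could report a brake on YAP where the tissue releases one.

Change the dose first. Add 222 µL of 1 M sorbitol in medium to 2 mL, give controls equal plain medium, and lyse at 20 minutes. Look for lower phospho-S127 relative to total YAP, and confirm with CTGF and CYR61 transcripts. Labs' results are mixed, so also compare 0, 0.05, 0.1, 0.2 and 0.4 M at one density.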